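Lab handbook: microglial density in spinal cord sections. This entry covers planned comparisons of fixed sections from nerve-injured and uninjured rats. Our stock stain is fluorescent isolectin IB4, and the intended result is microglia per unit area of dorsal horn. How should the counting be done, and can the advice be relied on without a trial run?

A stained-cell count arises from both the number of cells and their visibility. In fixed mixed rat cortical cultures, IB4 shows round microglia brightly and misses ramified ones, so rounding can resemble proliferation. Whether this holds in sections is open.

1. Co-stain injured and uninjured sections together with IB4 and Iba1, because a shape change could alter the share missed.
2. Image with fixed settings, so that brightness is comparable.
3. Score microglia by lectin alone first, so that the antibody cannot prompt you.
4. Reveal Iba1 and count the overlooked cells. Merely confirming that lectin-positive cells carry Iba1 cannot expose omissions.
5. Divide Iba1-positive cells of every shape by the area examined to obtain density.

You can rely on the logic of this comparison, and on Iba1 labelling both forms. IB4 totals in tissue need the trial run, as do staining conditions borrowed from cultures. Use IB4 for totals only if it marks the same cells as Iba1 in both groups. Otherwise, report Iba1 density and restrict IB4 to round cells.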